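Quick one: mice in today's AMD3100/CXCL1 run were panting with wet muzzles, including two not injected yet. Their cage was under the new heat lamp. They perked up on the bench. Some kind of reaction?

That's almost certainly heat stress from the new lamp. Two hadn't been injected, they improved away from the heat, and overheated mice spread saliva to cool themselves.

1. Keep them at room temperature with water and gel or wet chow, and don't chill them. Watch them over the next few hours, then check and weigh them tomorrow. Tell the vet today, urgently if any are lethargic, wobbly or still breathing hard, since heat injury can show up late.

2. Test the lamp over an empty cage, with a probe at bedding level for 15 to 20 minutes. Raise or dim it until it holds around 30 to 32°C.

3. Next time, warm only the next mouse or two for about five minutes, with part of the cage shaded and someone watching. Alternatively, skip the lamp and dip the tail in 38 to 40°C water for 30 to 60 seconds.

4. Flag today's data and plan to repeat that cage, including the uninjected pair, because heat stress and dehydration shift neutrophil counts. Don't dose those two today, and allow about a week for recovery.

I'd only suspect the drugs if signs recur after injection in mice that weren't overheated. In that case, check the AMD3100 dose and route first, then the speed of the CXCL1 injection.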